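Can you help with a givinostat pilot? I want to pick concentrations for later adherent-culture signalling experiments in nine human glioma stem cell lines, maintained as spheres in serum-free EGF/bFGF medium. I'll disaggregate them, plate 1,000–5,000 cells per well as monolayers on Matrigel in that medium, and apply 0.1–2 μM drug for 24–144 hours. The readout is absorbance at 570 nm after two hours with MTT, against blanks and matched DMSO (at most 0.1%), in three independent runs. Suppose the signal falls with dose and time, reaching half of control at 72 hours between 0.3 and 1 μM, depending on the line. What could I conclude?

Metabolically active cells reduce MTT to purple formazan, so absorbance relative to DMSO tracks the viable cell mass in each well, combining effects on growth, survival and metabolism.

Cells on Matrigel can respond differently from spheres, where drug access and cell contacts differ. That would matter if you were choosing doses for spheres, but your signalling experiments will also be adherent, and treated and control wells share the same format. Monolayers are the right setting for this pilot.

You could conclude that givinostat reduces MTT-measured viability in a dose- and time-dependent manner in all nine lines, with 72-hour half-maximal concentrations of 0.3 to 1 μM, a roughly threefold range in sensitivity. Fit each line's curve separately and report its value with the variation across the three runs.

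For the signalling work, use about half, one and two times each line's value, or 0.25, 0.5 and 1 μM as a shared series. Keep the same coating and medium, and use your time course to choose harvests before the signal has fallen substantially.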